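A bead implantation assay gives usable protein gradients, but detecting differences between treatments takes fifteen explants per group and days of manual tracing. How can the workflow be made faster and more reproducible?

I would automate the measurement first, because that removes the tracing and may also reduce the scatter that forces you to use fifteen explants. You can develop it on images you already have.

Write a Fiji macro or CellProfiler pipeline that finds the bead, masks the tissue using a counterstain, subtracts background and measures mean intensity in 5 to 10 µm rings from the bead surface. If thresholding fails, train ilastik on a few images. Reduce each profile to one value chosen in advance, such as decay length, which depends less on staining brightness than distance to a fixed threshold does. Validate against about twenty manually traced images, then just review overlays blind to treatment.

Next, reduce variation at the bench:

- Select beads within about 10% of one diameter, and load them together with fixed soaking and rinsing times.
- Match explants for stage and size, and implant at a consistent depth, away from edges where protein escapes.
- Stagger fixation to match implantation, so that every gradient develops for the same time.
- Pair treatment and control within an embryo where possible, and include every group on every day.
- Image in multiwell plates with saved positions and fixed settings, avoiding saturation in and beside the bead.

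Analyse with embryo and day as blocking factors, then recalculate sample size from a pilot. Cutting the standard deviation by 30% roughly halves the number needed, although you may still need fifteen if the variation is mostly biological.

If the gradients are lopsided, measure sectors instead of whole rings. If you have many treatments, screen them at the time point with the clearest separation and fully replicate only the promising ones. Have the macro also measure a thin band just inside the bead's edge, since a treatment that reduces protein binding in the tissue may deplete the bead too. If bead signals differ between groups, compare at an earlier time when they still match.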